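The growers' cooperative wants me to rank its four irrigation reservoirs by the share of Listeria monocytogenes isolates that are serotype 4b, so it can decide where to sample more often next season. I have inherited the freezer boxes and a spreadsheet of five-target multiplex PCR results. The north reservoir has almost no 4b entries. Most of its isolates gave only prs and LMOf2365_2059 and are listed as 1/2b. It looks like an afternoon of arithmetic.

Before dividing anything, I need to know whether some 4b isolates are sitting in the 1/2b column. ST782, a 4b clone found in surface water, has no LMOf2365_1900 and gives exactly those two bands. Some 1/2a strains do too, having lost lmo0737 and gained LMOf2365_2059. If ST782 dominates the north reservoir, my ranking could reverse, and retesting by PCR would never tell me.

I will sequence the two-band isolates from all four reservoirs and assign serotypes by core-genome clustering with serotyped references, disregarding the software's PCR-serogroup field. Finding lineage I is insufficient because it holds both ST782 and real 1/2b, so I need the clone. Full O and H serology would also serve.

Each reservoir's share is then its original 4b count plus those reassigned to 4b, divided by all its typed isolates. There is no general correction factor to borrow. While isolates remain unchecked, I will give a range, counting first none and then all of them as 4b, and rank only reservoirs whose ranges do not overlap.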